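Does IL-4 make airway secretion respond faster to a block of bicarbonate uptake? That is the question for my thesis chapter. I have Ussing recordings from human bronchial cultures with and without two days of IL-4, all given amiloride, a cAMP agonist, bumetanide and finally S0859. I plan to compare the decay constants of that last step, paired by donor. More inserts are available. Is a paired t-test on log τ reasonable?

The test is reasonable, but your groups could differ in fitted τ even if inhibition is equally fast. In human bronchial cultures, S0859 initially pushes current up a little. This transient remains when CFTR is blocked and is reduced by CaCCinh-A01, so calcium-activated chloride channels may carry it. IL-4 boosts calcium-activated currents roughly tenfold, so it could distort your treated traces more. The channel assignment is tentative, and this workflow is not validated for kinetics, so use those extra inserts.

1. Characterize the transient separately with and without IL-4. Apply amiloride, CFTRinh-172, your agonist and bumetanide, followed by S0859 or vehicle. Record amplitude, duration and final level. Where S0859 and vehicle look alike, no adjustment is needed.

2. Titrate apical CaCCinh-A01 to the smallest dose and shortest preincubation that eliminate the transient. Confirm that cAMP-stimulated current survives, as the compound can also block CFTR. Drop it unless both conditions hold.

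3. Run your usual sequence, including the blocker if it qualified. Let the current stabilize after bumetanide, add basolateral S0859, and end with CFTRinh-172 to establish zero CFTR current.

4. Fit I(t) = I∞ + A·exp(−t/τ), with I∞ the end plateau and A the amplitude. With successful suppression, begin once the bath has mixed. Without it, skip the period measured in step 1. You may instead subtract each condition's own baseline-corrected control, provided it comes back to baseline. In some preparations S0859 lowers current without CFTR, and subtraction then erases true inhibition. Even a suitable control is approximate, since CFTR block alters the driving force for chloride.

5. Move the window later and compare methods to see whether τ is stable.

Then run your paired test, calling the values apparent time constants because they include drug access. If an unsuppressed transient obscures most of the fall in either group, compare late plateau inhibition instead.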